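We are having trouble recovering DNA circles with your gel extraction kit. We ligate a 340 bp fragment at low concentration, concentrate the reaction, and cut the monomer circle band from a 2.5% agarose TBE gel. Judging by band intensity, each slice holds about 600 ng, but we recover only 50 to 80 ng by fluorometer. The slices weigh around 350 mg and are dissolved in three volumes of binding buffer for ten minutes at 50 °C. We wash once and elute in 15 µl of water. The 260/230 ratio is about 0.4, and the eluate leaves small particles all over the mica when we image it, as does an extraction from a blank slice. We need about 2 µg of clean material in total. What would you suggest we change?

The likeliest cause is incompletely dissolved agarose, plus salt carryover. Your blank implicates the gel or kit, and the low 260/230 suggests guanidine, although it is unreliable at this concentration.

- Trim slices below 200 mg, chop them, and dissolve completely in six volumes of binding buffer. Use 37 to 40 °C with longer mixing to limit denaturation.
- Add one gel volume of isopropanol to improve binding.
- Wash twice, soaking for five minutes each, then spin dry.
- Elute twice with 25 µl of warm 10 mM Tris, pH 8.5.
- Spin the eluate hard and keep the supernatant to remove silica fines.

Test one slice and a blank first. At 60% recovery, you need about six bands. If particles persist, use 5% native PAGE, crush and soak, then ethanol precipitate.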